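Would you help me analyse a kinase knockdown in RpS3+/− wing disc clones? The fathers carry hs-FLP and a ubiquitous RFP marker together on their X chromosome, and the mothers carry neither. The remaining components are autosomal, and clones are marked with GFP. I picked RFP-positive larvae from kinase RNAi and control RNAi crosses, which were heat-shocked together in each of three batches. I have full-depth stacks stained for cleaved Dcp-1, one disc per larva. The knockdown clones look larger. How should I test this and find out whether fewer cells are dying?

Your RFP marker comes from the father's X chromosome, which goes to his daughters, so the larvae you picked are female. That settles the main worry with this assay. Minute clones take up substantially less of the pouch in males, and when sexes are mixed, a surplus of females in one group can imitate rescue. Both of your groups are already the same sex, so you can use the standard comparison on the discs you have.

1. Code the filenames so that you do not know the genotype while scoring. Exclude torn or badly folded discs by the same rule in both groups.
2. Outline each pouch using consistent landmarks, and segment the GFP-positive tissue within it.
3. Divide clone area by pouch area to obtain one coverage value per larva.
4. Plot knockdown and control values side by side for each batch. Estimate the genotype difference with batch as a blocking factor, because coverage varies from one heat shock to the next, and give a confidence interval.
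5. Define the clone border as loser cells within about two cell diameters, or 8 µm, of wild-type tissue. Calculate the Dcp-1-positive fraction there and in the clone centres. Include the basal sections, where dying cells tend to collect.
6. Compare those fractions between genotypes, again treating the larva as the unit of replication.

If coverage rises and border death falls, the results support the idea that the knockdown reduces competitive killing. If coverage rises while border death stays the same, a growth advantage is the more likely explanation. A drop in death with no gain in coverage is also possible and is worth reporting as such.

There is no need to sort the larvae again or to adjust for sex. State in your methods that the selection yielded females, and describe the result as applying to them.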